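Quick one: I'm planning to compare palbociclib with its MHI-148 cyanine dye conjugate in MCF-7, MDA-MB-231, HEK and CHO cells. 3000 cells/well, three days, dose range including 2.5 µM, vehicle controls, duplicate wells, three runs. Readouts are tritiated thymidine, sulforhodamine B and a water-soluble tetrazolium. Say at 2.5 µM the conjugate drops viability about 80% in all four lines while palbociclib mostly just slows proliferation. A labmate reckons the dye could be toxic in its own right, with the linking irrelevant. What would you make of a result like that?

A cell given palbociclib loses CDK4/6 activity and, if it depends on that pathway, stops at its next G1 while staying attached and metabolically active. Thymidine incorporation falls sharply, but protein and tetrazolium signals fall less because arrested cells keep growing. Arrest alone could still resemble killing, since controls doubling two or three times would leave a static culture 75–88% behind. However, palbociclib provides the benchmark for arrest here, and a much deeper, uniform loss across four differently sensitive lines suggests an additional injury. Sulforhodamine B also guards against a purely metabolic tetrazolium effect.

Could the dye alone cause that injury? Free MHI-148 carries two carboxylates, is net anionic in medium and is generally fairly well tolerated at low micromolar concentrations. To make linking irrelevant, it would have to cause nearly the whole 80% loss at 2.5 µM, which seems unlikely. Brief room light during handling is also unlikely to supply that much phototoxicity, since the cells spend almost all three days in darkness.

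The cell meets a different molecule after conjugation. The usual amide linkage removes a negative charge and adds a bulky aromatic group, which can increase membrane entry and retention in mitochondria or lysosomes. Over hours to days, that could damage cells regardless of their dependence on CDK4/6. The dye portion may thus contribute to toxicity while the linking remains essential.

The likeliest reading is that conjugation has produced a more toxic compound with a different, probably CDK4/6-independent action. The equal effect in HEK and CHO cells gives no evidence of tumour selectivity at this dose. The labmate's explanation is less likely, but excluding it requires free MHI-148 and an unlinked equimolar mixture across the same doses. A day-zero plate or death stain would confirm actual killing.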